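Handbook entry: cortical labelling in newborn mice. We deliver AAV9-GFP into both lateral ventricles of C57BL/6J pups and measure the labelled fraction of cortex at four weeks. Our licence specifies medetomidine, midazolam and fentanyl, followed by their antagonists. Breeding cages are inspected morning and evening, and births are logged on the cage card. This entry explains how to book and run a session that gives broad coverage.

1. Book 48-72 hours after the last pup's latest possible birth time, aiming for 54-60. First-day schedules improve spread but were developed with hypothermia. With this mixture, expect pups under 48 hours to die, including one-day-olds.
2. Choose healthy litters, because those already losing pups may fail anyway.
3. Confirm doses with the veterinarian, then give medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg subcutaneously, totalling 2.5 µL/g.
4. Allow 5-10 minutes for deep anaesthesia, then inject up to 2 µL per ventricle.
5. Reverse within 30 minutes of induction with atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg. Provide other pain relief, since naloxone cancels opioid analgesia.
6. Keep pups warm and check breathing, colour and milk spots repeatedly for 24 hours, including overnight, then daily. Pups that wake promptly can die 12-24 hours later.
7. Start with a few pups and follow them beside untreated littermates for at least a day, because the age boundary rests on limited evidence.
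8. Verify coverage histologically. Improve it through capsid, titre or injection sites, since going earlier requires another approved anaesthetic.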